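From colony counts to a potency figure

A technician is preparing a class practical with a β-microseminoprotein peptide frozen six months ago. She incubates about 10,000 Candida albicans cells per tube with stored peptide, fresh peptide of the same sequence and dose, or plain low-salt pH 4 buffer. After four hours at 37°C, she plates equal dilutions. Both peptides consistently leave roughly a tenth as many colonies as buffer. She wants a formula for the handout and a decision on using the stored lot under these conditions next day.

Most people would begin by dividing the treated count by the buffer count, and following the cells from tube to plate shows that this is right here.

1. Let each tube start with N cells. Let b be the factor by which viable numbers change in buffer, and let f be the fraction of survivors that become colonies after dilution and plating. The expected control count is C = N × b × f.
2. Let the peptide kill a fraction k of the cells that would otherwise remain. The expected treated count is T = N × b × (1 − k) × f.
3. With inoculum, buffer and plating matched, division cancels the shared factors and leaves T / C = 1 − k.
4. Percent killing is therefore 100 × (1 − T / C), using mean counts from replicate tubes.
5. Calculate this for both preparations, and judge the stored lot against the fresh one, allowing for the scatter among replicates.

Notice that k describes only the peptide that is free to act. This matters when a stored β-microseminoprotein peptide kills poorly. A small k could then reflect either degradation or reversible inhibition, probably by bound trace calcium, and the ratio cannot tell them apart. Such a lot needs testing with equimolar EDTA against an EDTA-only control before being called inactive.

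The technician's stored lot, however, gives T / C of about 0.1 in plain buffer, just as the fresh peptide does. Both kill about 90 percent, so there is no missing activity to explain. Calcium inhibition lowers killing and could not have produced a false pass. Adding a chelator would not change her decision.

She can print the formula from step 4 and use the lot as it is. Because the rate of loss in storage is unknown, she should check it again before next term's class.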